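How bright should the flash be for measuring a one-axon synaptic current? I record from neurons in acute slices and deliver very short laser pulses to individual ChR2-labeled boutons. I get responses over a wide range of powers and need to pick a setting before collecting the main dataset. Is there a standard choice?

The customary choice is the power giving 50% failures, but it assumes that every success is full-sized. With light aimed at a bouton, marginal successes can be miniature-like, delayed and poorly timed, averaging somewhere around 40% of the unitary response.

Find a separate setting for each bouton. Increase energy from below threshold, taking 80–100 sweeps at each step and scanning at least 10 ms for events. Track success size, failures, latency and jitter separately. Collect your data at the lowest energy where the first two have reached a plateau and the timing has tightened. Successes that enlarge just above threshold do not necessarily signal another axon, whereas a later step up is suspect.

Let a spot of about 10 µm do the isolating. At your chosen energy, move it in 2 µm steps and make sure the response is gone within roughly one diameter. Going brighter than needed expands the excited region.

Published experience is inconsistent, and other synapses, opsins or pulse lengths may behave differently, so check the curve on your own rig.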